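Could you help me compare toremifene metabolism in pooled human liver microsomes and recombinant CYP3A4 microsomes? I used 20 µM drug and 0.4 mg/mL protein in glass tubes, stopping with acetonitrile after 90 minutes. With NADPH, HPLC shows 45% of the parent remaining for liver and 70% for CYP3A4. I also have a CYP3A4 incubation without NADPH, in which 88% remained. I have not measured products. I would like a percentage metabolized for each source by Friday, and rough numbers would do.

For Friday, report the liver result as "45% of parent recovered; fraction metabolized undetermined." CYP3A4 has its own control and shows 18% NADPH-dependent depletion, subject to replication.

I would give no rough liver figure. Non-metabolic loss of hydrophobic drugs can differ by tens of percentage points between preparations, even with glass and matching protein. Your liver tubes might have lost just as much without NADPH. Evidence on these differences is narrow, and adsorption is only a suspected cause, so you need to measure your own background.

1. Set up each source with and without NADPH in replicate. Add a microsome-free blank, plus non-expressing host microsomes with NADPH to detect host metabolism.
2. Assay parent at zero and every later time, including several early points. Compare it with the amount added to catch immediate loss.
3. Limit contact with plastic and extract every tube the same way. An equal volume of acetonitrile may not recover the missing drug.
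4. For each source separately, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call it unresolved if it lies within replicate scatter.
5. Quantify products with authentic standards, checking your toremifene stock for metabolite impurities. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Make this the main result if background or scatter rivals depletion. It is a lower bound, since products can be missed or adsorbed.
6. Compare rates only over the interval when product rises linearly. One source may plateau well before the other.
7. See whether products roughly account for depletion, and describe any large shortfall as unexplained loss. Give the measured concentration beside the nominal 20 µM.

Depletion is a sound readout if it clearly exceeds the loss in each source's reproducible control. Share controls in future only if recoveries prove equal.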